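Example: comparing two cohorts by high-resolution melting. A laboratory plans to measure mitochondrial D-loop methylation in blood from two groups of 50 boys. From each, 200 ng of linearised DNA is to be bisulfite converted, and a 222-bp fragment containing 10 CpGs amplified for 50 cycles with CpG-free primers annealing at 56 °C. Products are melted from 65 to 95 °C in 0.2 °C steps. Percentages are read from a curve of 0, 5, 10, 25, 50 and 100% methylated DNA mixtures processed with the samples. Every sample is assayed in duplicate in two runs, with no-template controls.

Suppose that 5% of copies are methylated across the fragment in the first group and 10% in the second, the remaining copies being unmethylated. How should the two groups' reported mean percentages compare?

Follow one of your D-loop molecules into the bisulfite. As an intact circle it could snap back into a duplex and shelter its cytosines, which would later look methylated. Yours has been linearised, so its strands can separate and conversion should be nearly complete. Scattered missed cytosines would shift its melting only slightly, well short of mimicking ten methylated CpGs. Many molecules break during the incubation, but 200 ng of blood DNA holds very roughly millions of mitochondrial copies, leaving plenty that span 222 bp. From then on, the original methylation state is fixed as sequence and survives waits and transfers.

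In the PCR, your CpG-free primers find the same binding sites on both kinds of molecule. The formerly methylated one is richer in GC, however, and may copy less efficiently, with small differences compounding until the reaction plateaus. A twofold overall disadvantage would turn 5% and 10% into about 2.6% and 5.3% of the product. That would matter if you read product fractions directly, but the molecules in your 5% and 10% standards experience the same disadvantage, so the curve maps them back to their starting values. Bias would have to differ substantially between samples and standards, or be severe enough to merge the 0, 5 and 10% curves, to spoil the comparison. Nothing here suggests the former, and the latter would be visible in your standards.

During the melt, each product belongs to either an early-melting unmethylated population or a later-melting methylated one. Because your supposed copies are methylated across the fragment or not at all, they have the same composition as the standard mixtures, and both group values coincide with calibration points.

You should obtain means near 5% and 10%, with the second group about five percentage points higher, or roughly double the first.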